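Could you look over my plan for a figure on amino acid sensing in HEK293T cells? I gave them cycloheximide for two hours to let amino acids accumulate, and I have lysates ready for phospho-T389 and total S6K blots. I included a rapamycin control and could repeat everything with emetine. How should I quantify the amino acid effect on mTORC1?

A fold change from those lysates could overstate the amino acid effect. Cycloheximide also cuts off the supply of NPRL2, which helps GATOR1 suppress mTORC1 and, when tagged and overexpressed, falls by half about every 15 minutes. Your controls would miss this, because emetine also halts its replacement and rapamycin suppresses phosphorylation under either explanation.

Build the figure on refeeding instead. Give the cells 50 minutes in amino acid-free medium with dialyzed serum. Then supply warm, neutral amino acids, including glutamine, at standard medium levels for 10 minutes, without changing serum or glucose. Quantify phospho-T389 per total S6K against starved dishes given a mock addition.

Should you still need a cycloheximide panel, harvest drug and vehicle dishes at 0, 5, 10, 15 and 30 minutes. Assay intracellular amino acids, phosphorylation and NPRL2, using a knockdown-validated antibody or an endogenous tag. Look for the first two increasing while NPRL2 still holds. Otherwise, present the panel as a translation inhibition response. Your own measurement matters, since endogenous NPRL2 could be more stable and its decay has not been shown to drive activation.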